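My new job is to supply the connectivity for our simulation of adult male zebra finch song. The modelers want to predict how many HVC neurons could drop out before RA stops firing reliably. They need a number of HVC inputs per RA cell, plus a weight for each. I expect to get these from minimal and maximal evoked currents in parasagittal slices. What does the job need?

The input number will come from stimulating a tract in a slice, yet the model will treat it as the whole connection. Any axons I miss will make each remaining one look too important, distorting the predicted tolerance to cell loss. A straight parasagittal cut may give smaller maximal currents than one tilted 26°, though I have no figure for the gap and cannot just apply a correction.

So I'll start with a few adults of matching age. Each will give me one straight hemisphere and one glued dorsal side down to a 26° wedge, with side and slicing order alternated. I'll hunt for the best electrode pair the same way every time and collect both current measurements from several cells per slice.

Consistently higher maxima with similar single-fiber amplitudes will tell me that a cut reaches more inputs. If the wedge seems useless, I'll check its orientation before choosing. Then I'll collect everything in the better-recruiting plane, divide each maximum by the adult single-fiber mean, and give the modelers those counts as lower bounds.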